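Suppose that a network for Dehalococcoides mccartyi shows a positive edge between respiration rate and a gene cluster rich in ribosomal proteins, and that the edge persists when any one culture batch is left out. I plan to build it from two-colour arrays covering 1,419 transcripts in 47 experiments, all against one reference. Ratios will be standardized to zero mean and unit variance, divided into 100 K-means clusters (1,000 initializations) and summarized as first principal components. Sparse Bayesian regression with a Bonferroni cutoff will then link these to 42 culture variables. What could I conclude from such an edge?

My first thought is that squeezing 1,419 transcripts into 100 profiles could blend unlike genes, leaving a summary that describes few of them. But that is only about 14 transcripts per cluster, and K-means on standardized profiles effectively groups by correlation. Ribosomal protein genes also sit largely in shared operons and are regulated together, so I expect this cluster to be among the most coherent. To mislead me, its first component would have to be driven by the other members while the ribosomal genes did something different. That is unlikely, and the loadings and variance explained would show it. Patterns lost elsewhere would mostly cost me other edges.

The sign of a principal component is arbitrary, so I would orient it to the cluster's mean profile before calling the edge positive. That takes only a glance at the same loadings.

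I also wonder whether respiration rate is standing in for something else. Dehalococcoides gets its energy from organohalide respiration, so respiration, electron acceptor supply and growth tend to move together, and sparse regression may keep just one of several correlated variables. This is likely enough to limit any claim about which is the driver, but it leaves the association intact. Surviving the removal of each batch, on top of a strict cutoff, makes one odd culture or a chance hit a poor explanation.

I could therefore conclude that, across these conditions, faster-respiring cultures have higher relative abundance of this ribosomal protein-rich set of transcripts. That fits the familiar pattern of cells investing more in translation when energy supply and growth are greater, and makes the cluster a reasonable candidate marker of respiratory activity. The edge would not establish direct regulation or absolute ribosome numbers, and standardization hides the size of the response, which I would read from the original ratios.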